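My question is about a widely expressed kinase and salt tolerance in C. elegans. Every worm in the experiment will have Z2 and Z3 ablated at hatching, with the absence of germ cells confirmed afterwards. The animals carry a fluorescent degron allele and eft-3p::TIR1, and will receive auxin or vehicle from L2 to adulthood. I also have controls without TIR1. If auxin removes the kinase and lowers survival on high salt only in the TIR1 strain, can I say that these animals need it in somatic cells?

Yes, you can. The usual reason for caution is that eft-3p::TIR1, given a long auxin exposure, can take a tagged protein out of the germ line along with the rest of the body. A phenotype in an intact worm may then come from either compartment. Not all labs get the same result, so people working with intact animals need to check germ-cell protein under their own conditions.

Your worms have no germ cells. Z2 and Z3 are the precursors of the entire germ line, and you remove them before treatment starts in every group. Whatever kinase auxin eliminates must therefore be somatic. A germline driver would have no tissue to act in, so building that strain would add nothing here.

Run the survival assay as planned, confirm the loss of fluorescence, and use your worms without TIR1 to account for any effect of auxin itself. If the outcome is as you describe, report that the kinase is required in the soma for salt tolerance in these germline-ablated animals.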